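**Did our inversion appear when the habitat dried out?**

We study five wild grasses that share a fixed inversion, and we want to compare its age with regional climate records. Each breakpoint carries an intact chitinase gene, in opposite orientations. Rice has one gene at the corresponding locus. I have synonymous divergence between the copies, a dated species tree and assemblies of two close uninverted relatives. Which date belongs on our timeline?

**Best answer**

Reversed copies arise either when repair of staggered breaks duplicates DNA during inversion, or when an inversion splits a tandem pair that already existed. In the second case, their divergence could point you to a climate millions of years too early. Intact chitinases make that plausible, and rice cannot exclude a duplication after its own lineage departed. Evidence on frequency is thin, but this route is too common to reject for needing two events.

1. Mark the carriers on your tree. Draw a bar from their split with the nearest noncarriers to their common ancestor. This goes on your timeline.
2. Inspect both uninverted assemblies for adjacent chitinases, and place the duplication on a gene tree. A matching tandem pair strongly suggests it came first.
3. Align the breakpoints, looking for the shared intergenic sequence and gene fragments left by staggered breaks.
4. Calculate T = K/(2r) from corrected synonymous divergence and a per-lineage neutral rate for grasses.

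Replace the bar with T only if it fits and the structure supports staggered breaks. Otherwise, call T an approximate upper limit. Later gene conversion can invalidate that limit, and ancestral polymorphism can make the inversion older than the bar.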